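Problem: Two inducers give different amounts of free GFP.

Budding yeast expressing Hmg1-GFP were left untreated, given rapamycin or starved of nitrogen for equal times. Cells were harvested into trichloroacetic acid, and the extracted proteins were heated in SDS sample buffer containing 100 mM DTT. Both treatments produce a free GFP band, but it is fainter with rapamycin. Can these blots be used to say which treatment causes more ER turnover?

Yes, ordinary band quantification is appropriate. A cleavage ranking becomes unreliable when living cells are exposed to something that inhibits vacuolar proteolysis. DTT in the culture medium can do this, leaving delivered reporter uncut and making imaging necessary. Here the DTT was in the sample buffer. It met the proteins only after acid had stopped cellular activity, so it could not have affected how much GFP the vacuoles released. Rapamycin and nitrogen starvation both leave vacuolar digestion working.

Proceed with the standard analysis.

1. Use independent replicate cultures started at similar densities, with treatments harvested together. Free GFP builds up over time, so unequal incubations would distort the comparison.
2. Run the untreated and treated samples from each replicate on the same gel. Keep the sample buffer as it is, and check transfer with a total protein stain.
3. Choose an exposure in which both the full-length fusion and free GFP fall within the detector's linear range. Run a dilution series if you are unsure.
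4. Subtract local background from each band, then calculate free GFP / (free GFP + full-length Hmg1-GFP) for every lane. Use this fraction because a faint band alone could reflect less total reporter.
5. Subtract the matching untreated fraction to obtain the increase caused by each treatment.
6. Process an *atg7Δ* strain under both treatments. Loss of the induced band confirms that the cleavage depends on autophagy. If the band remains, check for breakdown during sample handling.
7. Compare the increases across replicates, and rank the treatments if the difference is clear relative to their variation.

If the fraction is consistently lower with rapamycin, report that it caused less turnover of this ER reporter than starvation at the dose and time tested. No fusion mutant or microscopy is needed for that conclusion.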